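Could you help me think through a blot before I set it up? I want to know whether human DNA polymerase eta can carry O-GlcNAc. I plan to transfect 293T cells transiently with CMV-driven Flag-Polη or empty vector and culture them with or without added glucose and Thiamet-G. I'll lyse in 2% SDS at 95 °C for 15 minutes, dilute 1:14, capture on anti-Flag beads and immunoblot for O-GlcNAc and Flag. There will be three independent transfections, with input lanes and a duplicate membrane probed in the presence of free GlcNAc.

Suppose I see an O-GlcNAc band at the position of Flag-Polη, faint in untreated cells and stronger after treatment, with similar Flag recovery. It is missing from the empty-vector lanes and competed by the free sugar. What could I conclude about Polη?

The main question is whether the sugar is on Polη or on something captured with it. Boiling in 2% SDS strips away noncovalent partners, so a passenger would have to rebind after dilution and also comigrate with Polη, which is unlikely. The empty-vector lanes exclude bead and antibody background, free GlcNAc competition supports sugar-specific recognition, and similar Flag recovery means the increase reflects more modification per molecule. Overexpression could alter the fraction modified, but you are asking only whether modification can occur.

If the pattern holds across your three transfections, you can conclude that human Polη expressed in 293T cells is O-GlcNAcylated, and that glucose plus Thiamet-G increases this modification.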